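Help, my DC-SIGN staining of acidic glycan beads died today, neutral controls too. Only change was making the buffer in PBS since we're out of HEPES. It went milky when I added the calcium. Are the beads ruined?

Your beads are probably fine. The milkiness is calcium phosphate, which removes the free calcium DC-SIGN needs to bind, and that explains why the neutral controls died too. Discard that buffer, since filtering it or adding more calcium won't fix it.

1. Make 20 mM Tris, 150 mM NaCl, pH 7.4, with 2 mM CaCl2 and your usual blocker. MOPS also works if you have no Tris.
2. Wash the exposed beads twice in calcium-free Tris saline to remove the phosphate.
3. If they remain cloudy or clumped, give them 5 to 10 minutes in Tris saline with 5 to 10 mM EDTA to dissolve the deposit. Skip this if the glycans are attached by metal chelation or the beads are calcium alginate.
4. Wash three times in the new calcium buffer, reblock, and stain with freshly diluted DC-SIGN. Keep calcium in every wash and in the final suspension.

Try a small aliquot first, alongside unexposed neutral beads and a 10 mM EDTA negative control. If both sets stain, carry on. If only the unexposed beads do, repeat the cleanup or use fresh beads, and if neither does, try a new DC-SIGN aliquot.

If you ran the milky samples through a cytometer, flush it well, because the precipitate can clog it and show up as extra events.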